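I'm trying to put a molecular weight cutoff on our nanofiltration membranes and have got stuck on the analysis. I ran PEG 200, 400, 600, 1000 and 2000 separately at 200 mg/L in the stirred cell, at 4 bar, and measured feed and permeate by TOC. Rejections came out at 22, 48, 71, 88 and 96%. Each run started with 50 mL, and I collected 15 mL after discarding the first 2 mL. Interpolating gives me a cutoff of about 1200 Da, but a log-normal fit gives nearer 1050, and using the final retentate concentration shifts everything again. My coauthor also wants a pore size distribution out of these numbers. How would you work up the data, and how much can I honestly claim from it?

I'd report a cutoff of about 1 kDa. Your two estimates agree within the method's precision, because the curve is so flat near 90% that one percentage point moves the cutoff by 100 Da or so.

Removing 17 of 50 mL concentrates well-rejected PEG nearly 1.5-fold, so the initial feed understates rejection and the final retentate overstates it. Use their mean. Assuming your figures used the initial feed, mass balance gives roughly 26, 53, 75, 90 and 97%. Check your measured retentates against that balance, since a shortfall suggests adsorption.

Fit a cumulative log-normal to the corrected values, show the points, and quote the 90% crossing with pressure, flux, stirring speed and recovery. For an error bar, repeat on three coupons, adding PEG 800 and 1500. Run a water blank too, as 96% rejection leaves only about 4 mg/L of carbon in the permeate.

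For your coauthor, convert molecular weights to Stokes radii and refit. Expect a median radius near 0.45 nm and a geometric standard deviation around 1.5. Call this an apparent distribution, because even identical pores give a gradual sieving curve, and PEG is flexible and polydisperse. It can compare membranes tested alike, but cannot establish their true pore sizes.

Finally, repeat PEG 1000 with faster stirring. If rejection rises, concentration polarisation is inflating your cutoff.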